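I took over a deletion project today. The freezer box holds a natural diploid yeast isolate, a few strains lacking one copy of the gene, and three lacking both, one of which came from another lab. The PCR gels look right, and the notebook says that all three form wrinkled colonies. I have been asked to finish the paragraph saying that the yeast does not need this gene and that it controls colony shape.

What do those gels actually tell me? They show the gene is missing, but say nothing about the remaining chromosome. This isolate's homologs probably differ at many sites. If the deletion is survivable only after one haplotype replaces the other, both labs would have picked out that same event. The wrinkles might come from the variants it made homozygous.

I therefore need genome sequences for all three nulls, each one's immediate parent, the single-copy deletions, and an unrelated edit made the same way. I'll take the parent's heterozygous positions and graph alternate reads divided by all reads, watching for blocks that jump from 0.5 to 0 or 1. Coverage alone won't do, since replacement leaves it flat, but 2 × window depth / median nuclear depth will separate replacement from chromosome loss.

If controls have such blocks equally often, I'll suspect the editing. If only nulls do, and they keep the same haplotype, I'll suspect selection, remembering that three could coincide.

The paragraph waits. Clean genomes would let me write "dispensable under these conditions." Large blocks in every null would allow only "viable in an altered background," and I'd need an add-back for each before discussing colony shape.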